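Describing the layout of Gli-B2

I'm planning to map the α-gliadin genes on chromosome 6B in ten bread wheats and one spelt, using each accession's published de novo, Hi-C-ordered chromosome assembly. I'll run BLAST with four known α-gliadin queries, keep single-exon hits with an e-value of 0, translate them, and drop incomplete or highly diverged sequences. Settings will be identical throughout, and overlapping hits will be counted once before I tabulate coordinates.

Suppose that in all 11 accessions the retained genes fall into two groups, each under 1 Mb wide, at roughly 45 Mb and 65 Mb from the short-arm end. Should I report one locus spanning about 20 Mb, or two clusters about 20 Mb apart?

Two groups, each under 1 Mb wide and about 20 Mb apart, leave roughly 95% of their overall span without a retained gene. For a two-cluster description to prove wrong despite agreement across all 11 accessions, the error would have to lie in a step they share.

One candidate is assembly. Repetitive gene arrays can break into separate scaffolds, and Hi-C can misplace or invert these, splitting one true cluster. However, essentially the same 20 Mb error would have to recur in 11 de novo assemblies. Ordering against a common reference could propagate such a mistake, but these were ordered with Hi-C, where contact frequency differs greatly between neighbouring sequences and those 20 Mb apart. Collapse of near-identical copies is much more likely, but that changes the count within a cluster without creating a distant second one.

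The other candidate is the filter, since identical settings would hide the same fragments and diverged copies everywhere. To turn two clusters into a continuous array, missed genes would have to be spread through the whole interval, with none passing in any accession. A few stray pseudogenes are plausible and would leave the layout intact. A glance at the coordinates of the discarded hits would show any such copies. Conversely, an e-value of 0 followed by removal of diverged sequences makes it unlikely that either group belongs to a different prolamin family.

The result should be reported as two clusters about 20 Mb apart on the short arm of 6B, at roughly 45 and 65 Mb, conserved across the ten bread wheats and the spelt. They can be described as two subloci of Gli-B2, with coordinates and retained gene counts given for each accession. Calling them one 20 Mb locus would obscure the physical layout, although how often they recombine is a separate question requiring segregation data.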